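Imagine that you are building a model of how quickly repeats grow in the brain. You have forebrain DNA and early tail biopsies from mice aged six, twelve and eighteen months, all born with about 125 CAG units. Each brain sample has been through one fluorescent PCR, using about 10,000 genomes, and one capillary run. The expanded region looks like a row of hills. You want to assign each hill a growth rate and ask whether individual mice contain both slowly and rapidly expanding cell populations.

A hasty analysis would give growth rates to populations that may not exist. Amplify the same DNA again, and the hills can shift, shrink or merge. Your model would have treated the history of one tube as the history of a brain.

How can that happen with 10,000 genomes? Perhaps few long templates get started. If just 2% amplified, a hill holding 5% of the molecules would rest on ten templates, and its area would fluctuate by about a third. The cause remains open and direct evidence is sparse, so measure the scatter yourself.

First, take a few samples spanning your ages and amplify each about eight times. Inject one product repeatedly as well, which isolates the instrument's contribution.

Second, and above all, run independent PCRs for every mouse, each with its own capillary run. A pilot cannot tell you which hills are real in another animal. Begin with three to five reactions, and use more if n = (s/d)² demands it, where s is the pilot standard deviation and d is the standard error your model needs.

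Third, get inherited length and baseline width from the tails. Remember that a whole cluster of stutter teeth can come from one template.

Fourth, normalize every trace by total area, and fit its outline with enough Gaussians to explain about 98%.

Fifth, match those components across reactions, keeping your tolerance well under the distance between hills. Report how often each appears, with the mean and standard deviation of its position, height and area. Flag those that are erratic or lost on averaging.

Sixth, triple the DNA for some samples and see whether the hills stay. Test known mixtures of two lengths too, because PCR underrepresents longer alleles.

Only now should you estimate rates, carrying the measured uncertainty into the model. If few hills survive, model the averaged distribution and expanded fraction instead.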